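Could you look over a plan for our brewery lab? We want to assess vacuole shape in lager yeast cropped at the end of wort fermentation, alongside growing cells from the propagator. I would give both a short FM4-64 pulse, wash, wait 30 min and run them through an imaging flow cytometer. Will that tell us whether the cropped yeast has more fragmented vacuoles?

Settle the chase first, because your software could count dye outside the vacuole as fragments. Budding yeast is reported to deliver FM4-64 to the vacuole much more slowly in early stationary phase than in log phase. Strain matters too: in a laboratory Saccharomyces cerevisiae background, many early stationary pep4Δ and atg15Δ cells remain incompletely labelled after 3 h.

That is reason to test your lager yeast. Chase cropped cells for 3 h and log-phase cells for 30 min, then count clean rims versus surface or punctate signal. Score fragmentation by dye where nearly all cells label cleanly, and use transmitted light elsewhere.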